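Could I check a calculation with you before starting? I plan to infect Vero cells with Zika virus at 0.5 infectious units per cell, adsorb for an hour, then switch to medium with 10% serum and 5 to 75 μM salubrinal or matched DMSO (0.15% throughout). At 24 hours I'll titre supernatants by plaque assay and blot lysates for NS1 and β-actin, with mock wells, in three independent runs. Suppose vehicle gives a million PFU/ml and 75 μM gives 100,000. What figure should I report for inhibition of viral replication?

The calculation relies on plaque counts being proportional to the infectious virus released. Plaque assays were developed for cytopathic viruses on susceptible monolayers, and Zika on Vero cells meets those conditions. Drug carried into the assay is negligible, because counting these titres requires roughly thousandfold dilution or more, leaving about 75 nM at most.

Toxicity could also lower yield, but cell loss alone would have to remove about nine tenths of the producing cells to explain this result. That is unlikely with salubrinal for 24 hours in 10% serum, where these concentrations are generally tolerated, and it would be obvious in the monolayers and in actin recovered per well. A viability reading on drug-treated uninfected wells would document any smaller contribution. Leftover inoculum should also be minor after the medium change and a day at 37 °C, particularly with a rinse.

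Inhibition is therefore 100 × (1 − 100,000/1,000,000), or 90%. Report this as a 90% reduction in infectious virus yield, equivalent to tenfold or one log10, at 75 μM and 24 hours relative to matched DMSO. A fall in NS1 relative to actin would support inhibition at or before viral protein accumulation.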